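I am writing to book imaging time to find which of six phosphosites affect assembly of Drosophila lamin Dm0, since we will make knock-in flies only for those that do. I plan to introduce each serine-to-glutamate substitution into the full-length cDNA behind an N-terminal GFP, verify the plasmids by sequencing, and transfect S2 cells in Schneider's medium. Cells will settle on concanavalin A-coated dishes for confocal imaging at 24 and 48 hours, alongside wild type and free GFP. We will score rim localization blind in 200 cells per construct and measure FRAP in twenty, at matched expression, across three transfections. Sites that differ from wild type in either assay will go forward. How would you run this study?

We need to ask what puts this lamin at the nuclear rim. For mature lamin A, which has lost its lipid anchor, rim localization is a fair indicator of assembly, because unassembled protein disperses into the nucleoplasm. Dm0 is a B-type lamin that keeps its farnesylated CaaX tail. Once imported, it can associate with the inner nuclear membrane without polymerizing properly. Our N-terminal GFP preserves that anchor, so an assembly-defective mutant could still draw a clean ring.

Would FRAP rescue us? It might, since an anchored but unassembled protein should diffuse along the membrane. However, S2 cells also supply endogenous Dm0, and a mutant could pair with it or bind the existing lamina and remain nearly immobile. Both assays could therefore look normal for a substitution that matters in a homozygous knock-in fly. Free GFP cannot expose this weakness, because it neither anchors nor binds. Removing the CaaX motif is no simple cure either, since that would disturb wild-type targeting too.

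Other concerns carry less weight. Overexpression can distort the envelope, but matched expression makes the comparison fair. Concanavalin A flattens all the cells alike. Glutamate imperfectly mimics phosphate, but it is an appropriate test if the flies will carry the same substitutions.

I am fairly confident that the main risk is discarding real assembly sites, although I cannot say how many FRAP would miss. We should keep the imaging and make two additions. First, we should include a polymerization-defective Dm0, such as a head deletion with its nuclear localization signal and CaaX intact, to learn whether either readout detects failed assembly. Second, we should compare bacterially expressed wild type and all six mutants in an assembly and sedimentation assay, where neither the anchor nor endogenous lamin can hide a defect. A site that differs in either imaging or sedimentation should go forward.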